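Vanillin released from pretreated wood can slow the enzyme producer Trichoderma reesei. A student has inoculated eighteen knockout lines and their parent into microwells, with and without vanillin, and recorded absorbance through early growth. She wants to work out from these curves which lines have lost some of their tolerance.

The usual approach retests only lines with poor absorbance, which can lose real hits. Early absorbance combines germination and initial biomass, whereas colony radius ≈ starting radius + rate × (time − delay). A defect confined to sustained extension could therefore shrink colonies while sparing the curves. So test every line in wells and on agar, at moderate and strong doses calibrated on the parent. Compare germination, delay and treated/untreated extension rate with the parent's separately, keeping any reproducible defect. Support is limited and comes from furfural in Neurospora, so check agreement between formats here before trusting either alone.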